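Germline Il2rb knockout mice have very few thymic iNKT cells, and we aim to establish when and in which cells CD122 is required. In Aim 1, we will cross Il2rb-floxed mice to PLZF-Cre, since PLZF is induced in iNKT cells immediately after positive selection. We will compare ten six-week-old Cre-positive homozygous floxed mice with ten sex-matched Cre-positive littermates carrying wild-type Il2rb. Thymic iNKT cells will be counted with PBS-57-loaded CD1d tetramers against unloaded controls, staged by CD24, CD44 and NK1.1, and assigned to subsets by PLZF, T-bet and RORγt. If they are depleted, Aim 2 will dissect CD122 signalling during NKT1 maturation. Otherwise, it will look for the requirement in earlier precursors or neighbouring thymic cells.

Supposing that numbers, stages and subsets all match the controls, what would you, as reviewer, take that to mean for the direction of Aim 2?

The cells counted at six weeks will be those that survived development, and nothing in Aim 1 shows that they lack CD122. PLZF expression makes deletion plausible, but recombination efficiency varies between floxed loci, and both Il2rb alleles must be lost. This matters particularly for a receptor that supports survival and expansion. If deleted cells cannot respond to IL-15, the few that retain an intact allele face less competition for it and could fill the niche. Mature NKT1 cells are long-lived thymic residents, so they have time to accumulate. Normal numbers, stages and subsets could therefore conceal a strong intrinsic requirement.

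The same counts could also arise without any selection for escapees, simply because the receptor is lost too late. The proposal treats PLZF induction as the moment CD122 disappears, but how long is the gap? Excision may accumulate gradually as the cells mature, and receptor made beforehand can go on signalling after the gene has gone. A well-deleted NKT1 population might therefore consist of cells that had enough CD122 when they needed it. The littermate and tetramer controls make the counts trustworthy, but say nothing about this timing.

Before any change to Aim 2, I would request surface CD122 measurements from stage 0 through stage 3, each corrected for background and compared with the matching control stage. Genotyping the same sorted populations would help show whether remaining staining reflects intact alleles or leftover protein. Unless most cells lose the receptor before the maturation step being tested, a normal compartment leaves an intrinsic requirement after selection open and gives no grounds for turning to earlier precursors or neighbouring cells.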